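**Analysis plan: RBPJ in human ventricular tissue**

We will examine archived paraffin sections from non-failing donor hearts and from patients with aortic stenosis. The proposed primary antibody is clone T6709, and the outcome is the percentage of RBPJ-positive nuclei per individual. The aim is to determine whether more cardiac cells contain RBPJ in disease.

Antibody selection will precede any group comparison. In adult mouse heart sections, T6709 is nearly negative at rest despite the presence of RBPJ, then strongly positive after pressure overload, with total-RBPJ staining largely unchanged. Should human tissue behave similarly, T6709 alone would exaggerate or create a disease effect. That risk is the same whether it stems from recognition of an activated complex or from low sensitivity.

Because laboratories have obtained differing results, we will stain serial donor sections with T6709 and Cell Signaling's total-RBPJ rabbit monoclonal. Starting conditions for the latter will be heat retrieval at pH 9, a 5% BSA block, and dilutions of 1:300 and 1:2,000 overnight at 4 °C. Controls will include omission of primary antibody and, where available, embedded knockout cells. T6709 will qualify as a measure of presence only if it too stains donor nuclei clearly and specifically.

Scoring will be blinded, with each individual as one observation. The primary comparison will use the percentage of nuclei positive for total RBPJ.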